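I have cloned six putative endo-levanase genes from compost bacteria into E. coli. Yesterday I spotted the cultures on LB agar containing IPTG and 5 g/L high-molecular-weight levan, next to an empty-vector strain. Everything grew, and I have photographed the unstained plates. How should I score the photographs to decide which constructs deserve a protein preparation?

Keep every construct whose surrounding agar is either cloudier or clearer than the control's. Partial digestion can increase levan's turbidity, so a very active clone may never produce a clear halo overnight. Concentrated purified enzyme can give a clear centre with a turbid rim.

Confirm candidates by melting plugs from the zone, distant agar and the control, then running them on silica thin-layer chromatography. An oligosaccharide ladder found only in the zone supports endo-cleavage. These appearances are known from just one enzyme and one levan, so let the chromatogram decide.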